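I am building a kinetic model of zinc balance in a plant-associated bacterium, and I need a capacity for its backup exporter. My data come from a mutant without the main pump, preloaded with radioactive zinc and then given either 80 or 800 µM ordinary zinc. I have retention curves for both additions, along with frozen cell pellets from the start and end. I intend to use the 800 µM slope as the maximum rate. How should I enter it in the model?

Tracer flux equals total flux times the labeled fraction of the exportable pool. A chase that floods cells lowers that fraction and may inhibit them, so your stronger addition could give the slower slope without revealing capacity.

Before setting this parameter, determine the mutant's half-inhibitory zinc concentration and measure total zinc in your pellets by ICP-MS. If label loss slows while zinc soars, exclude that dose as overload, without inferring that total export fell. Use a chase near a tenth of the inhibitory concentration, still greatly exceeding the tracer, and model its slope as net tracer loss rather than maximum export.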